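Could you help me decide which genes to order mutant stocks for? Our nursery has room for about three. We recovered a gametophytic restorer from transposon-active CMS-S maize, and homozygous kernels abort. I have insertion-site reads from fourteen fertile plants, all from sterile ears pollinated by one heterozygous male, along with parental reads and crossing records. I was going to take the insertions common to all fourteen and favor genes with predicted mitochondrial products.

Widen that list before ordering, or the right gene may not be on it. Loss of function at many loci restores CMS-S pollen, and your cross admitted only restored grains. Some of your fertile plants may carry a newly arisen restorer in place of yours, which extra reads cannot fix.

1. Estimate the risk. With independent exceptions at rate e, requiring fourteen matches loses the gene with probability 1 − (1 − e)^14. At e = 0.05, that is about half. Evidence on the rate is thin, so revise it from your own genotyping.

2. Allow the fewest absences that give about 95% binomial retention or better. Here, one absence gives about 85% and two give 97%, so keep paternal insertions seen in at least twelve plants. Fewer than 1% of unlinked insertions heterozygous only in the father will pass.

3. Rank by concordance, keeping near misses even if something scores fourteen. If you add later generations, treat a whole branch lacking an insertion as one possible event, since new restorers are inherited.

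4. Genotype a larger family and verify fertile noncarriers by PCR. Cross each with a CMS-S plant heterozygous for your original restorer. About half defective kernels means the mutations are allelic, which counts against the candidate. Normal kernels mean the plant has another restorer and cannot rule your candidate out.

5. Resolve linked insertions, which can travel together across tens of megabases. Pollinate a carrier with a normal-cytoplasm nonrestorer, find recombinants, and see which insertion stays with roughly 50% starch-filled pollen.

6. Order independent alleles of the surviving genes, preferably in coding sequence. They should restore fertility and fail to complement your kernel defect. A 5′ untranslated region insertion with no phenotype settles nothing, because the gene may still work.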